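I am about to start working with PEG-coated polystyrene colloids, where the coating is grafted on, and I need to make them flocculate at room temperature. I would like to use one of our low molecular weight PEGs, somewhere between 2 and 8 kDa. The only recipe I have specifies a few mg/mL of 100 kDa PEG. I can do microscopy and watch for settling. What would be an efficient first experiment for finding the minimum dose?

Go straight to a series running from 15 to 150 mg/mL. Your shorter PEG appears to be much less effective per milligram, needing perhaps 40–50 times the amount in that recipe. Creeping upward from a few mg/mL could cost you several rounds of unchanged suspensions.

A 300 mg/mL stock, mixed half and half with colloids, gives you 150 mg/mL. Use dilutions of it to get 80, 40 and 15 as well. Include a no-polymer sample, plus the 100 kDa material at 1, 3 and 6 mg/mL. Everything should be at your working particle concentration and 20 °C.

Give the set up to a fortnight, and examine even the unsettled samples under the microscope, because clusters can appear below the dose that makes a sediment. Dilute any flocs to test that they redisperse.

If nothing responds except the 100 kDa controls, I would next try up to about 300 mg/mL, using a stronger stock. If you do get clusters and the no-polymer sample has none, take the lowest positive dose and run smaller steps beneath it.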